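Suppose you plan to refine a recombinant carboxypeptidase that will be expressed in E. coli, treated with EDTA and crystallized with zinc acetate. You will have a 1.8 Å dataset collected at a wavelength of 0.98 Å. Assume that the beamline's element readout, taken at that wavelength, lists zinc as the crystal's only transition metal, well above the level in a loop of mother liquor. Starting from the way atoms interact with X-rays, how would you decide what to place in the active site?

Begin with photon energy, which is 12.398 divided by the wavelength in ångströms, giving keV. At 0.98 Å this is 12.65 keV, above the absorption edges of both zinc (9.66 keV) and manganese (6.54 keV). Both metals therefore absorb and give anomalous peaks, so a peak alone cannot name either one.

That matters when the added metal is your only other evidence. The acidic leucine aminopeptidase of Trypanosoma brucei can hold what is most likely manganese after EDTA treatment and crystallization with zinc alone. Where that manganese comes from is unsettled.

Next, consider what follows absorption. An electron fills the inner-shell vacancy, and the atom can emit a photon characteristic of its element, at 8.64 keV for zinc or 5.90 keV for manganese. This fluorescence is what the element readout records. A beam at 0.98 Å also excites iron, cobalt, nickel and copper, so the spectrum surveys the usual rivals together.

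A spectrum carries no information about position. If a second metal appeared, or zinc failed to exceed the blank, you would need to test each site. Zinc's anomalous signal drops beyond its edge at 1.283 Å, so between datasets at 0.98 and 1.305 Å its peak falls to about a fifth, while a manganese peak grows by about half.

Here, however, zinc exceeds the blank and no other transition metal appears. There is no rival to locate, and the ordinary procedure follows.

1. Process the 0.98 Å data with Friedel mates separate, since their differences carry the anomalous signal.
2. Refine the protein and use its phases to calculate an anomalous difference map.
3. Check that the site has a strong peak, with ligands and distances suitable for zinc.
4. Where both conditions hold, model the added zinc and finish refinement using this one dataset.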